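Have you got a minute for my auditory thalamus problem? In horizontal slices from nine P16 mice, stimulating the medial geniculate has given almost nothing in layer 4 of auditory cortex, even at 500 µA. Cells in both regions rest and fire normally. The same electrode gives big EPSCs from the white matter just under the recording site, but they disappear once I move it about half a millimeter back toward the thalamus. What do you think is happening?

Your slices are probably cutting through the thalamocortical pathway. Losing the response over half a millimeter suggests that the axons leave the slice there, and the white matter response could come from their cut ends or from local cortical fibers. More current won't help.

Switch to the auditory thalamocortical plane described by Cruikshank, Rose and Metherate (2002), about 15 degrees from horizontal with the lateral side raised. Cut at 500 to 600 µm and keep the slices in order, since usually only one is well connected.

Before patching, record layer 4 field potentials while stepping the stimulator toward the geniculate. If the response drops out, adjust the angle a few degrees in the next mouse. As a fallback, stimulate the thalamic radiation, accepting that you may also recruit corticothalamic axons.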